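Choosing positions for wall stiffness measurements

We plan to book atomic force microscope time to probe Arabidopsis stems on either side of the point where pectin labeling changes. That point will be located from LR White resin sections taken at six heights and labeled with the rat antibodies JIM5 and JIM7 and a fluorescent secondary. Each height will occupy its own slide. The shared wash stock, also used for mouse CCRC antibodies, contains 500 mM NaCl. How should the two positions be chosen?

Secure the labeling before choosing positions. In Arabidopsis LR White sections, JIM and LM antibodies bind less consistently when the wash contains 500 mM NaCl. With one height per slide, picking the sharpest drop in brightness could send you to a boundary created by one poor slide.

1. Make 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Use it for JIM washes and for diluting the anti-rat secondary. It gives interpretable JIM5 and JIM7 labeling, although the size of any improvement remains to be pinned down.

2. Leave CCRC antibodies in the shared stock, on their own slides. Their success says nothing about how the rat antibodies fare in it.

3. If you want to rely on JIM labeling from the shared stock, first label adjacent sections of known positive tissue at 100 mM and 500 mM NaCl (29.2 g/L), with about three slides each. Replicates are needed to reveal inconsistency.

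4. In that comparison, keep lots, dilutions, times and exposure identical, and omit the primary from a control in each buffer. This isolates the effect of the buffer and exposes any extra background at lower salt.

5. Repeat the comparison on a second day, because a sporadic failure can skip a run.

6. Act on the outcome for each antibody. Stronger or more even specific signal at 100 mM means switching and repeating earlier labeling. Good results in both buffers each time mean the stock can stay. Poor results in both call for checking the primary, secondary and tissue preparation.

7. Label all six heights together, using one buffer per antibody, so that height is not confused with handling.

8. Find the change in labeling that recurs across runs, since a real change in accessible binding sites should reproduce. Book the stiffness measurements for the heights on either side of it.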